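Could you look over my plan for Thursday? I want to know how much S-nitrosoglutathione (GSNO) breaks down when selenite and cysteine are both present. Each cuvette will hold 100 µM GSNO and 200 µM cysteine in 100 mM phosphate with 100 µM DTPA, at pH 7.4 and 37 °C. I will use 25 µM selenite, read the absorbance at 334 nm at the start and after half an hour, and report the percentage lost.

Your half-hour reading will underestimate the loss. With cysteine and about 10 µM selenite or more, absorbance drops as GSNO decomposes and then climbs as secondary products form. Subtracting A500 does not cancel their signal.

Lower the selenite to 2 µM, inside the readable range of 0.5–3 µM, and follow the whole reaction. Scan GSNO alone in a 1 cm cuvette, add selenite and then cysteine, and take a full spectrum every 30 seconds for 30 minutes. Include one control without selenite and another without GSNO. Don't assume you can subtract the latter, since GSNO may change product formation.

Plot A = A334 − A500, check that the 334 nm band is being lost, and calculate the fraction decomposed as (A_start − A_min)/A_start.

That reaction will be slower, and it won't tell you the extent at 25 µM. For that dose, record a separate time course. Products may already absorb at its lowest point, so report the loss there as "at least" that percentage, together with the time of the minimum.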